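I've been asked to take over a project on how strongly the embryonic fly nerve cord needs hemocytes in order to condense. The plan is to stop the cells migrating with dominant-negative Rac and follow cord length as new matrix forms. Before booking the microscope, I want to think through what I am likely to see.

I could see shortening almost stop, and qualitative evidence says the gut can herniate too. That would look like a near-total requirement, yet embryos with no hemocytes still manage some shortening. Cells held in the head go on secreting, and trapping them can do more damage than losing them.

So a dramatic movie won't tell me how much the cord needs these cells. I'll book time for age-matched hemocyte-free embryos as well, confirm that head and cord are both empty, and base my estimate on them if the block proves more severe.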